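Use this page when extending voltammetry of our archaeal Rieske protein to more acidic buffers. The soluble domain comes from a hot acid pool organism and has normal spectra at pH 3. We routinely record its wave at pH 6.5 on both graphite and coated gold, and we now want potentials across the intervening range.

1. Record essential data at pH 6.5 first. Acid that spares dissolved protein can permanently silence adsorbed protein, possibly by deforming it.
2. Lower the pH gradually, using a new film per value, because damage may persist.
3. Return to 6.5 and divide the baseline-corrected peak area by its original value. Compare with matching buffer changes at 6.5 to allow for washing losses.
4. Reject unrecovered films and potentials from collapsed waves, since neither reliably represents intact protein.
5. Test graphite and gold separately, because any limit depends on the surface too.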